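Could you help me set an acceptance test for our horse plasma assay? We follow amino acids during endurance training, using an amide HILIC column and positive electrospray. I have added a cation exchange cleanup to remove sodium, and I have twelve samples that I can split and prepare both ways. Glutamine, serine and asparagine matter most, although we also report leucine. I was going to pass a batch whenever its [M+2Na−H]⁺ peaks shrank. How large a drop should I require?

The usual test treats adduct area as a sodium gauge, but it could reject your best batches. Area is roughly proportional to recovery × ionization efficiency × adduct fraction. Sodium suppresses ionization as well as forming adducts, so removing over 90% can restore enough efficiency to enlarge those peaks.

1. Judge removal by the sodium formate cluster at m/z 226.95, and note when it elutes.
2. Allow for larger adduct areas from your polar amino acids if they elute after that band. Expect a decrease only for early, less polar compounds such as leucine.
3. Compare absolute protonated and adduct areas separately between the split samples, matching their final dilution.
4. Infuse labelled amino acids after the column while injecting each preparation and a solvent blank. Plot 100 × (extract signal / blank signal) − 100 against time. Less negative values after cleanup indicate relief from suppression.

Evidence for this pattern is limited and the explanation is unproven, so confirm it in horse plasma before fixing any numerical limits.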